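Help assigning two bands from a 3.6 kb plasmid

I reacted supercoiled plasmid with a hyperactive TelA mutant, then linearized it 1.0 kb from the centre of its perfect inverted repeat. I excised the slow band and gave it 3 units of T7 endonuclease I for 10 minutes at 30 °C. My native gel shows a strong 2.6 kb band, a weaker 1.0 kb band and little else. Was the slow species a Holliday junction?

It may well have been. Those are your arm lengths, and this kind of TelA junction mainly yields separate arms, consistent with cuts in all four strands. That happens even under your mild conditions. Insisting on textbook two-arm products could make you reject a good junction. The 1.0 kb band is dimmer because equal numbers of shorter molecules bind less stain.

Run two controls. Load the excised material without nuclease, because ordinary telomere resolution also produces 1.0 and 2.6 kb fragments. Then digest unreacted linear plasmid to see whether the site itself is cut. If neither lane contains those fragments, your result supports a junction.

Any two-strand cleavage would appear at 3.6 kb, or at 2.0 and 5.2 kb where like arms were joined. Look for these with reduced enzyme and a time course if you need pairing orientation. Don't count on an asymmetric centre, as the same altered site can give either pattern.

The mechanism is unsettled. Support is qualitative and limited to one system, and overdigestion remains possible.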